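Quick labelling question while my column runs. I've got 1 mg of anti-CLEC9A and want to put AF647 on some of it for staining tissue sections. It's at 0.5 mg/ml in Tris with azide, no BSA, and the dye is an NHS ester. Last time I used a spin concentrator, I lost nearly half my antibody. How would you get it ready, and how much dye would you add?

I'd use a Zeba spin desalting column and label without concentrating. Tris and azide interfere with the reaction, but 0.5 mg/ml works with extra dye, so start at a 20-fold molar excess.

1. Take 200 µg (400 µl). Equilibrate a 2 ml 7K Zeba column in PBS and exchange the antibody, ideally repeating on a second column to clear residual Tris.
2. Add a tenth volume of fresh 1 M sodium bicarbonate, pH 8.3.
3. Dissolve the dye at 10 mg/ml in anhydrous DMSO just before use. For 200 µg of IgG (1.3 nmol), add about 27 nmol, which is 33 µg or 3.3 µl. Scale down for any losses.
4. Leave for an hour at room temperature in the dark.
5. Remove free dye on a fresh PBS-equilibrated column, repeating if necessary.
6. Measure A280 and A650, subtracting 3% of A650 from A280. Use extinction coefficients of 210,000 for IgG and your supplier's value for the dye, aiming for roughly three to five dyes per antibody.

If labelling is low, repeat the reaction. Above about seven, halve the dye on a fresh aliquot, since overlabelling causes quenching and background. Without columns, overnight dialysis against PBS also works.

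Add BSA and azide only after measuring, store dark at 4°C, and titrate from 1 to 10 µg/ml on known positive tissue.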